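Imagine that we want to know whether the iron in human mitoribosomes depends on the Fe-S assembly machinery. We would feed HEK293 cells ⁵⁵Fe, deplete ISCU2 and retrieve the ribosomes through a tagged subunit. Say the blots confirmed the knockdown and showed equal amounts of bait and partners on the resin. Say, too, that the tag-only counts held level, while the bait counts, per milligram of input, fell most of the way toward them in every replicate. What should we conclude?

We should conclude that the iron depends on Fe-S assembly, just as it appears to. Let us see why we are entitled to that.

Cells short of a core assembly factor accumulate iron, and in mitoribosome pull-downs the counts may go up even though the clusters are real. Some labs see this and others do not, which is why you compare lysate and resin counts with and without knockdown in your own cells. If the bait signal were flat or higher while lysate iron or background climbed, the test would tell you nothing. You would then deplete the cluster-ligating subunits and make sure that cellular iron stayed similar.

Now look at the direction of our result. The counts went down. Contaminating iron, wherever it sits, can only add counts, so it could hide a loss but could never create one. Our background is level, and the blots rule out having simply collected fewer ribosomes. We therefore keep the ordinary test and report the drop as evidence for Fe-S clusters in the complex.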